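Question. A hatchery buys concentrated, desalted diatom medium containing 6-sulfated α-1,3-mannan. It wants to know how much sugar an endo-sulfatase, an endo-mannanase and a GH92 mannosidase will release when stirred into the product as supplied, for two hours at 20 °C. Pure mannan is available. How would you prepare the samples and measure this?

Model answer. Enzymes are entering a crude mixture, where accompanying substances can restrain them, just as material extracted from cat faeces can hold back PCR and hide parasites. Diatom exudate can block mannan digestion completely, probably through other polymers, so establishing mannan content requires anion exchange first.

That misleads, however, only when released sugar stands for mannan present. The hatchery wants the release itself, in the product as supplied, and any inhibition belongs in that answer.

Digest the concentrate directly, under the hatchery's conditions, alongside a heat-inactivated control and pure mannan to confirm activity. Measure reducing sugars, since the main product is mannose-6-sulfate, which a free-mannose assay misses without an exo-acting sulfatase. Subtract the control and report the release, even if it is zero.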